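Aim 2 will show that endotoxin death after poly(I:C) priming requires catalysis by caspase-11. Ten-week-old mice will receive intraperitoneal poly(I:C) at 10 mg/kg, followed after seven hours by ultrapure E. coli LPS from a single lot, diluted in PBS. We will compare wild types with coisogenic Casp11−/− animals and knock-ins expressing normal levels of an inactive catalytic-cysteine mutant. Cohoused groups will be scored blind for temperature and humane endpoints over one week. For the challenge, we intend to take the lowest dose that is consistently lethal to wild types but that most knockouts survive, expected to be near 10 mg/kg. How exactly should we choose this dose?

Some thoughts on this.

What has the mouse done during those seven hours? It has made interferon and raised its caspase-11 levels. That is the purpose of priming. But interferon can also sensitise animals to inflammatory injury, and LPS still triggers cytokines through TLR4. A large challenge could therefore kill without caspase-11. The useful dose may lie well below one borrowed from unprimed mice.

Does your rule handle that? Yes, provided 10 mg/kg remains a guess. Taking the lowest reliably lethal dose limits this bypass, and requiring knockout survival checks it directly. The search just needs to reach doses that wild types survive.

Could something else explain protection? Coisogenic strains make passenger mutations unlikely. One ultrapure lot limits contaminants and potency changes. Normal mutant expression separates lost catalysis from lost protein. Healthy cagemates may warm sick ones, but with mixed genotypes that should tend to narrow the difference. A week of observation should distinguish survival from a short delay.

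Is the selection circular? Not for catalysis, because the knock-ins play no part in choosing the dose. They remain free to resemble either control.

I am fairly confident in your rule, though less sure of the number, so proceed with an ordinary pilot. Use about five primed wild types per dose, matching the main experiment in sex, housing and time of day. Start near 1 mg/kg and move in roughly threefold steps. Go down if all reach the humane endpoint, and up if they do not. Once you have bracketed the threshold, test the lowest fully effective dose in about ten fresh wild types and ten knockouts. Accept it if at least nine wild types reach the endpoint and at least seven knockouts survive the week. Then fix that dose and compare all three genotypes together in new animals.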